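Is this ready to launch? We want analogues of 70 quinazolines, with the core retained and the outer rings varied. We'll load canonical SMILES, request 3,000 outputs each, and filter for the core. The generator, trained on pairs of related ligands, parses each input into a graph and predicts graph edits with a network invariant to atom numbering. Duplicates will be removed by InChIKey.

You want to preserve one region while letting software choose the order in which the atoms are listed, and that can matter. Text models trained on randomised, aligned SMILES pairs seem to copy what comes early and revise what comes late, probably because their training pairs often open alike. With those, a string starting in a substituent puts the core at risk, and writing the core first helps.

For that to happen, though, position in the string has to influence the prediction. Your generator turns the string into a graph, and its network gives the same edit probabilities however the atoms are numbered. Two spellings of one quinazoline are the same input to it.

Go ahead with the canonical SMILES, generate your 3,000 outputs per ligand, and filter and deduplicate as planned.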